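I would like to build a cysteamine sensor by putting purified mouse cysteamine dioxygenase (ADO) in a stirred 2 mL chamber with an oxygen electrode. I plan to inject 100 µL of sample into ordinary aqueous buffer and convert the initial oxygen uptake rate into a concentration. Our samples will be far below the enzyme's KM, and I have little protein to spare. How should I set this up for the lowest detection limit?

Change the chamber medium first. Far below KM, mouse ADO oxidizes cysteamine about seven times faster in 55% glycerol, despite the higher viscosity. Ordinary buffer would waste most of the activity your protein can supply.

1. Make the final mixture 55% (v/v) glycerol, 20 mM HEPES and 50 mM NaCl, at pH 8 and 25 °C. Your 2 mL, with the sample included, needs 1.10 mL of glycerol, counting any in the enzyme stock. Go higher only after testing.

2. Do not swap in sucrose, PEG-200 or bovine serum albumin, since each inhibits the reaction. If glycerol works by helping cysteamine bind productively at the iron, that would explain why thickening alone fails, but the recipe is the same whatever the cause.

3. Calibrate the electrode in each medium you use. Glycerol changes oxygen solubility and diffusion, so a calibration in water will not transfer. Fix the stirring speed and make sure that injections mix promptly.

4. Measure initial rates in triplicate at 0% glycerol, at the level your original recipe would give, and at 55%. Use a low cysteamine concentration, equal amounts of enzyme and an enzyme-free blank for each medium, because thiols also consume oxygen on their own.

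5. Confirm that the uptake reflects hypotaurine formation. Capillary electrophoresis coupled to mass spectrometry will do, with standards containing the same glycerol as the samples.

6. Plot blank-corrected rate against known cysteamine concentrations in each medium. Estimate the detection limit as three times the standard deviation of the blank divided by the slope. Noise enters this calculation, so a sevenfold faster reaction need not give a sevenfold lower limit.

7. Keep final glycerol identical for calibrants and unknowns, and state it with your results.

Build the prototype around 55% glycerol, and make the 100 µL injection part of that fixed recipe.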